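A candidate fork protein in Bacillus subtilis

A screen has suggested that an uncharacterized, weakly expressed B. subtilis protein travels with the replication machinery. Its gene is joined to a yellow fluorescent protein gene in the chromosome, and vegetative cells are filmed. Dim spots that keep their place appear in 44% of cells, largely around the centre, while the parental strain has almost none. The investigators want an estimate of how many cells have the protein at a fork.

A quick report of 44% would credit the candidate with spots that its tag might produce unaided. Free fluorescent protein can yield motionless-looking foci in roughly three cells out of ten, a background invisible in the parent. Evidence is mixed and may not transfer to Bacillus, so find the value in your own cells.

First, construct a strain in which the candidate's expression signals drive only the fluorophore. Check that brightness and growth are comparable, and apply identical scoring, keeping fleeting spots in a separate tally. Let b be the fraction with stable foci, and let f be that fraction in the fusion.

Next, consider how the counts combine. Background marks a share b of cells, leaving 1 − b unmarked. If specific foci occur independently in a share s, they add s(1 − b) new positives. Thus f = b + s(1 − b), and s is approximately (f − b)/(1 − b). Were b to be 0.30, s would be 0.14/0.70, or 20%. Were it 0.41, the gap would resemble ordinary replicate scatter. Everything rests on this control, so measure both strains in several independent experiments.

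Central location cannot substitute for it. Divide the combined length of the accepted fork zones by nucleoid length to get the share expected there by chance, which is often most of the spots.

Then ask whether the excess needs replication. Image washed stationary-phase cells in salts, verifying that growth has stopped and that foci of a known replisome subunit drop to background. Avoid relying on a temperature shift, which can itself suppress foci. Assign the candidate to forks only if it exceeds both the free-tag and non-replicating controls. Otherwise, any excess could be slow diffusion or general DNA binding.

Last, tag subunits with known numbers per fork, and find the smallest number distinguishable from background. If the candidate shows no excess, state that limit, because sparser, briefer or rarer binding would escape detection.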